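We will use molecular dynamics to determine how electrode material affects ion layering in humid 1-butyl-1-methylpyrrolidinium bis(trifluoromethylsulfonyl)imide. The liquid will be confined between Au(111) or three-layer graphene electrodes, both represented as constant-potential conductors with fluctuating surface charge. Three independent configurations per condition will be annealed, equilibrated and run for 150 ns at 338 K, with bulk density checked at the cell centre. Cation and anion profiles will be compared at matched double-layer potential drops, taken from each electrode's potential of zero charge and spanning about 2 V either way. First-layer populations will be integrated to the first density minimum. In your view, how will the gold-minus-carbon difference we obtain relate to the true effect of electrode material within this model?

I first wonder whether equal potentials conceal unequal charges. A rough capacitance of 5 µF/cm² over 2 V gives 10 µC/cm², or 0.6 elementary charges per square nanometre. A 20% capacitance difference would shift that by about 0.1, against roughly one to two ions per square nanometre in a packed layer. That is noticeable, although it doesn't imply saturation. But the charge acquired at a given potential is itself a consequence of the material, and referencing each electrode to its own zero-charge potential removes the offset. Matching charge would answer a different question.

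Next I compare the timescales. With diffusion coefficients of roughly 5 × 10⁻¹¹ m²/s at 338 K, ions travel about 4 nm in 150 ns, several times the layer spacing. Exchange will be slower on strongly adsorbing gold, but annealing and independent starts should reveal serious trapping. The central density check guards against the interfaces draining the bulk, and integrating to each profile's minimum accommodates different layer positions.

I expect the gold-minus-carbon difference to estimate the true material effect within this model, at matched potential from zero charge, to within sampling uncertainty. Any difference in surface charge belongs to that effect and needs no correction.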